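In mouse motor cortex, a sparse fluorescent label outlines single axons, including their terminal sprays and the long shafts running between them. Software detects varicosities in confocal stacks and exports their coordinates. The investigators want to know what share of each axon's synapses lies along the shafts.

Mitochondria alone can distend an axon, so detected varicosities mix synaptic and nonsynaptic sites. If A spray varicosities average a synapses each, and B shaft varicosities average b, the shaft share is bB / (aA + bB). This reduces to the raw share, B / (A + B), only when a equals b. In cat V1 superficial pyramidal axons, a is about 1 and b about 0.55, so raw counts exaggerate the shafts' contribution. Mouse values may differ. Measure both by serial electron microscopy of detected varicosities, including those with no synapse, before applying the formula.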